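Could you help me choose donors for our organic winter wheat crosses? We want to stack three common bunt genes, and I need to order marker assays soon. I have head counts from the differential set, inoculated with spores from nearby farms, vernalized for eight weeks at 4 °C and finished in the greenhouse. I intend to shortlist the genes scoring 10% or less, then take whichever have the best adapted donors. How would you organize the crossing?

Keep the donors above 10% in play for now. That cutoff is for field trials, and prolonged chilling followed by greenhouse growth can make useful genes fail it, even when checks behave normally.

Start crosses with your strongest indoor performers. Meanwhile, autumn-sow every differential outdoors with the same spore batch, in replicated plots for two seasons. Drop a gene only if bunted heads repeatedly exceed 10% there, and trust passes only when the susceptible check reaches about 50%. Genes failing solely indoors may be environment-sensitive, so stack them with other effective genes.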